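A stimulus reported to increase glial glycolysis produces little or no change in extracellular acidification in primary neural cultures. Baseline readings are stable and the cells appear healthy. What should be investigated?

First investigate whether the cultures contain enough responsive glia with room to increase glycolysis. The quickest test is to inject vehicle, the stimulus and oligomycin (1 to 2 µM) into parallel wells, followed by 50 mM 2-deoxyglucose. A strong rise with oligomycin points toward the stimulus or cell composition, while little rise suggests a glycolytic ceiling or a detection problem.

1. Check the glial population. A response can be diluted by other cells, so stain for GFAP, Iba1 and a neuronal marker, and compare with a glia-enriched culture. Match the original report's species, culture age and serum conditions. If these are overnight adult rat dorsal root ganglion cultures, even abundant glia may supply little of the acidification, probably because the neurons are much larger. To check, wash the loosely attached neurons out of uncoated sister wells shortly after plating, assay alongside mixed wells, and stain to confirm that glia remained.

2. Check for headroom. Astrocytes grown in serum and 25 mM glucose are often already highly glycolytic. If basal acidification is high and falls with 2-deoxyglucose but barely rises with oligomycin, try several days in about 5 mM glucose with regular feeding.

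3. Verify the stimulus and timing. Test a fresh stock at several doses and confirm a known signaling response. Potassium, glutamate and noradrenaline act within minutes, whereas cytokines often need 6 to 24 hours.

4. Review the medium. Bicarbonate or 10 to 20 mM HEPES blunts the signal. Use bicarbonate-free medium containing glucose and no more than 5 mM HEPES, and match injections to pH 7.4 at 37 °C. However, the astrocyte response to potassium depends partly on bicarbonate transport, so this medium can itself suppress it.

5. Separate the acid sources. Falling respiratory CO2 production can mask rising glycolysis. Inspect oxygen consumption and calculate glycolytic proton efflux using the medium's buffer factor.

If acidification stays flat, measure lactate release in normal bicarbonate medium at early and late time points, normalized to cell number. Increased lactate implicates the flux assay conditions. Unchanged lactate despite confirmed signaling and a working positive control suggests that the reported effect does not hold in these cultures.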